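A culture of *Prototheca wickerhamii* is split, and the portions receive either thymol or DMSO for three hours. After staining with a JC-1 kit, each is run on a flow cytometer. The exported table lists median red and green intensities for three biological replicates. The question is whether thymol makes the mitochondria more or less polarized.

Each intensity is the sum of dye fluorescence and background, so first subtract the signal of matching unstained cells. Red comes from aggregates and green from monomers, which makes R = red/green a measure of aggregation. Within each replicate, F = R(thymol)/R(DMSO) gives its fold change.

Getting from aggregation to potential takes one more premise, namely that R falls when potential falls. In *P. wickerhamii* that premise can fail, because CCCP, which should dissipate potential, can markedly increase R. The evidence is narrow and the cause unknown, so test the premise by staining DMSO, thymol and several CCCP concentrations together.

If R(CCCP)/R(DMSO) lies clearly below 1, the premise provisionally holds. Confirm the direction with a second probe that passes its own uncoupler test.

If that quotient is near 1, above 1 or unmeasured, the derivation stops. A thymol F above 1 then implies no more than a possible mitochondrial perturbation. Depolarization does not follow either, since dye handling alone could move R. Further replicates make F more precise but cannot supply the missing premise.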